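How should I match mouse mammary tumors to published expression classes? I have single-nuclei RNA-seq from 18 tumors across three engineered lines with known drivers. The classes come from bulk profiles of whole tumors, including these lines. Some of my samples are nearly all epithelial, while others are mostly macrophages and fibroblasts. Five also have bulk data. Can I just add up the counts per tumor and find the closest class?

The swing from mostly epithelium to mostly macrophages and fibroblasts is what stands out. Those proportions depend on the piece you cut and which nuclei survived isolation, and cell types also differ in RNA content. Adding everything therefore need not recreate bulk tissue, and it can place a tumor beside references that merely share its infiltrate. Make your main profile from neoplastic nuclei alone.

1. Find those nuclei with markers plus inferred copy number. Remove immune cells, stroma and normal mammary epithelium.
2. Add up their raw counts per tumor. Make a second profile from all nuclei, and note the neoplastic fraction. Do not integrate by mouse, which can erase driver differences.
3. Quantile-normalize each set to the reference's log-scale values.
4. Model each reference gene on batch and driver, giving zero weight to samples with unknown drivers or mostly normal tissue. Across your tumors, compute offset = mean(observed − expected for that driver). Subtract it from every profile, handling the two sets separately.
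5. Keep the variable genes that defined the classes. Fill missing genes with the mean of about 15 nearest bulk samples by cosine distance.
6. Center genes as the reference did, project into its unchanged embedding, and read the class from labeled neighbors.

If the two answers differ, go with the neoplastic one and look at which normal cells dominated. Where tumor nuclei are scarce, resample them and leave shifting calls blank. A cluster defined by adjacent normal gland indicates contamination.

Labs have had mixed results, and this default comes from pheochromocytoma and paraganglioma, so use your five bulk pairs to see which construction works better. It may fail for classes defined mainly by stromal or immune genes. Check class markers and centroid correlations too. Agreement with driver is partly circular, since drivers informed the correction.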